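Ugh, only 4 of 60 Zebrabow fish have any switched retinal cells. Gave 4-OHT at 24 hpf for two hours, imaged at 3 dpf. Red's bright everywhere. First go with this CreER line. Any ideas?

My best bet is too little active 4-OHT, since two hours is short for an untested line. Bright red shows the reporter is expressed, and the four positives suggest it can switch. I'd consider these causes, in order:

1. The dose was too weak. Try 10 µM from 24 to 48 hpf on dechorionated embryos in the dark. Use fresh stock, or warm an ethanol aliquot at 65°C for 10 minutes, which can restore activity lost in storage.
2. CreER isn't abundant in the retina at 24 hpf. Check by cre in situ, and try treating from 10 to 24 or 36 to 60 hpf, depending on the promoter.
3. Few fish carry the driver. A heterozygous parent gives only half, so sort by its marker or genotype some negatives.
4. The new colors are still faint. Reimage at 4 to 5 dpf, using PTU from about 22 hpf to keep eye pigment from hiding them.

To separate these, split one clutch into your original pulse, the long treatment, an early treatment and vehicle alone, which shows whether those four were just leak. If the long treatment works, shorten it until clones are suitably sparse.

If everything stays red, inject Cre mRNA into some one-cell embryos. Good switching there points to the drug or driver, so test your 4-OHT on a proven CreER line.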